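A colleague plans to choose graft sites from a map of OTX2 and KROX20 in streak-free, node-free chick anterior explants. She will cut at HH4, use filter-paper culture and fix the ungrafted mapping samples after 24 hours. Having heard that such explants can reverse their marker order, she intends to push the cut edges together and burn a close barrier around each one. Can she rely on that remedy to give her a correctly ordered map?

Yes. Her stage, culture method and duration are the ones for which it holds. Left open and loosely confined, the halves of the neural plate can meet and double back into the midline slot, often placing OTX2 behind KROX20. Sites chosen from such a map could put a graft in the wrong region. Closure with tight confinement heals the midline, keeps the normal order and sharpens the boundaries she needs.

The execution matters most. She should move the sides with an eyelash knife until they actually touch, make the 250°C soldering-iron spots all the way around, and look at the join again before incubation. She also needs a record of the original axis.

I would add tightly confined intact controls and a CHORDIN co-stain, with positives mapped separately. Spare explants are necessary because about a third will have no KROX20. She cannot use SHH or NKX2.1 as landmarks in CHORDIN-negative tissue, as the remedy does not restore them. With those additions, she should go ahead and choose her sites from the map.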